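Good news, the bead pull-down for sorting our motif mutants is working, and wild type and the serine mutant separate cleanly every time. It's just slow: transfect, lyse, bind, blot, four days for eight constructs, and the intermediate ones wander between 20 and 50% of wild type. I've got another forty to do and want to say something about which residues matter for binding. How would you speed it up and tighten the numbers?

I would keep the pull-down but move it to 96-well format and replace the blot with luminescence, since blotting is probably your main source of both delay and scatter. Fuse the mutants to NanoLuc, or add the small HiBiT tag, and capture them through the partner on magnetic beads. Once cloned, all forty fit into a two-day or three-day experiment.

Transfect in 24-well plates, lyse with phosphatase inhibitors, and read a little of each lysate so you can dilute to equal input. Bind for an hour at 4 °C and give three quick, identically timed washes, because weak binders dissociate during washing. Check with a lysate dilution series that the beads aren't saturated.

Express results as bound over input, subtract the no-partner background and normalise to wild type on each plate. Run three independent transfections, always including the serine mutant, and validate with your original eight first. Report strong, intermediate and weak classes unless the confidence intervals support finer ranking.

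If recloning is unattractive, use any existing GFP tag for a plate readout, or switch to fluorescent dot blots with a sufficiently specific antibody.

If the serine is phosphorylated, a mutant may lose kinase recognition, a binding contact or both, and moderate defects in each can look like complete loss of binding. For the six to ten most interesting mutants, including apparently dead ones that keep the serine, measure synthetic phosphopeptide affinities against wild type by competition fluorescence polarisation, which supports a direct claim about binding. Check their phosphorylation in cells separately on a Phos-tag gel, with phosphatase-treated and serine mutant controls.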